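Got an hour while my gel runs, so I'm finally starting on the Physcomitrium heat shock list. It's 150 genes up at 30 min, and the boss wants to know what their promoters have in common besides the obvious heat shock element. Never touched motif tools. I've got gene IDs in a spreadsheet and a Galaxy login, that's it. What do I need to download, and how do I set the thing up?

You needn't install anything. Use Galaxy for sequences and the MEME Suite website for motifs.

1. Download the Physcomitrium patens genome FASTA and GFF3 from Phytozome or Ensembl Plants, checking that the annotation version matches your IDs.
2. Upload both to Galaxy with your IDs as plain text. Filter the GFF3 to gene rows and convert to BED, keeping IDs and strand.
3. Use Get flanks for 1,000 bp upstream, then bedtools getfasta with strandedness on.
4. Split the sequences into your 150 and a few thousand controls, ideally expressed genes unchanged by heat.
5. Submit both to XSTREME with widths 6 to 15 and JASPAR plants.

The heat shock element is your positive control. If it's missing, check the extraction. Once it appears, rerun on promoters lacking it to look for other regulators.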